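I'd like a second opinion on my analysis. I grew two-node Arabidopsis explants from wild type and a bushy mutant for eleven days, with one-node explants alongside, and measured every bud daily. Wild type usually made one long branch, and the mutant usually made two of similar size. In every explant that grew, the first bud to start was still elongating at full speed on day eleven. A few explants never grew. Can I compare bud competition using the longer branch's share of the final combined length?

Yes, you can. That share, the relative growth index (RGI), misleads when a dominant branch stops and the suppressed bud then catches up, leaving similar lengths despite strong inhibition. Your leading branches were all still growing at full speed at the end, so that handover has not happened. The mutant's second branches grew alongside an elongating competitor, and the usual endpoint comparison is appropriate.

1. Calculate each bud's daily growth from successive lengths. Call it active once it exceeds about 2.5 mm per day, checking that this cutoff separates slow from rapid growth in your records.

2. Report the percentage of explants with at least one active bud for each genotype. Leave the others out of the index, because two dormant buds of equal size would score as evenly matched.

3. For each remaining explant, use the day eleven lengths to calculate RGI = longer bud length / combined length of both buds. Equal branches score 0.5, and complete dominance approaches 1.

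4. Plot the individual values by genotype and compare them, treating each explant as one observation. A rank-based test is a reasonable choice, since the values may crowd against either limit.

5. Report the longest bud's lag, meaning the days before it crossed the cutoff, and its maximum growth rate. Keep these separate from RGI, because how soon and how fast a bud grows are different questions from how much it inhibits its neighbor.

6. Calculate the same lag and rate for your one-node explants. They show whether any difference in timing or speed also exists without a competitor.

If the mutant's RGI is lower, as your description suggests, report that its buds compete more weakly under these conditions. You already have the measurements you need, and there is no reason to extend the assay or adjust the index.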